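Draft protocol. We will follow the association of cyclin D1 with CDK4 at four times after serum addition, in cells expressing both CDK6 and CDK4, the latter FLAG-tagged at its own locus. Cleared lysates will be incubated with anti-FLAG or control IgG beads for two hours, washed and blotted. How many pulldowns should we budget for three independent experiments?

Comments. A partner is being assigned to one of two close relatives, which can enlarge the budget. If a capture reagent recognises both, one receives credit for the other's partners. An antibody that detects only PKM2 on a blot, for example, can precipitate its sister isoform PKM1, so it needs testing in knockout lysate.

That requires the relative to carry something resembling the antibody's target. These beads recognise FLAG, which CDK6 lacks, so the kinases' resemblance gives them nothing extra to grip. The standard design will do.

1. Prepare four lysates per experiment, twelve in all.
2. Divide each between anti-FLAG and IgG, making 24 pulldowns.
3. Blot inputs and eluates for CDK4 and cyclin D1.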